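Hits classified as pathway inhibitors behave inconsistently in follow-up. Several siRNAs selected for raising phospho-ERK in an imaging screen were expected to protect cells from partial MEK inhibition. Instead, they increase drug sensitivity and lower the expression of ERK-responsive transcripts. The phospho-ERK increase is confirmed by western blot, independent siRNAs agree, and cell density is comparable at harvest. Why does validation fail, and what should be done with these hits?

The screen most likely misclassified these hits by treating ERK phosphorylation as pathway output. ERK induces its own inhibitors, including DUSP and Sprouty proteins, so a knockdown that blocks signaling downstream of ERK can weaken feedback and raise phospho-ERK. Lower target transcripts and greater drug sensitivity both suggest that these genes normally support signaling. Keep them as candidate positive regulators.

First, reanalyze your images for nuclear versus cytoplasmic phospho-ERK. Then blot for phospho-RSK, phospho-ELK1, phospho-MEK and DUSP6. Preserved RSK phosphorylation with reduced nuclear ERK and phospho-ELK1 suggests defective nuclear entry. If both substrates are phosphorylated normally, look for a transcriptional defect, while loss of both suggests impaired ERK activity or substrate access. Raised phospho-MEK points to relief of upstream feedback, whereas unchanged phospho-MEK with low DUSP6 favors slower ERK dephosphorylation.

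If these results are ambiguous, sample at 24, 48 and 72 hours after transfection. Output should fall before or alongside the phospho-ERK rise, and an initial burst of transcription would instead suggest adaptation to true activation.

Confirm the best hits with siRNA-resistant rescue and a full MEK inhibitor dose response, normalizing each knockdown to its own vehicle control to separate sensitization from poor growth. Rerank the remaining hits by DUSP6, SPRY4 and EGR1 expression, since true negative regulators should raise output as well as phospho-ERK.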